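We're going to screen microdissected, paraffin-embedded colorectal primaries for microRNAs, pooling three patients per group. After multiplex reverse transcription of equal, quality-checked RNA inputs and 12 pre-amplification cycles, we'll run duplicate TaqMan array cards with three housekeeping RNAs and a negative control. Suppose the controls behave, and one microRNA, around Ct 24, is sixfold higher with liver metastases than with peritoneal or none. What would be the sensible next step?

A sixfold difference corresponds to about 2.6 cycles, so the first consideration is whether the measurement could create it. Pre-amplification can distort scarce targets, and paraffin blocks vary in RNA quality. However, Ct 24 after 12 pre-amplification cycles is comfortably within the usual working range, microRNAs survive fixation comparatively well, and assay-specific amplification bias should be largely shared between pools. With equal inputs, agreeing duplicates and stable housekeeping RNAs, a technical error of this size is unlikely.

Tissue composition could also matter. Because these are primaries, contaminating liver is not an explanation, and microdissection reduces differences in normal mucosa and stroma. A sixfold artefact would require a marked imbalance in a cell type rich in this microRNA, which is not the likeliest reading.

The main uncertainty is what pooling conceals. All three patients might have a sixfold elevation, or one might have a sixteenfold elevation while the other two are at baseline. Both give the same pooled result, and variation that large between tumours is plausible. Duplicate cards cannot distinguish these cases, and choosing the standout from hundreds of assays tends to exaggerate its effect. These are normal limits of a discovery screen and determine how to follow it up.

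The sensible next step is to treat the microRNA as a credible candidate and measure it by individual RT-qPCR in each of the nine patients' unpooled RNA samples, using the same stable references and omitting pre-amplification if abundance permits. If the elevation is shared across the liver-metastasis patients, it should then be tested in a larger, independent set of primaries from all three groups, comparable in stage, tumour site and prior treatment, with adequate follow-up of the metastasis-free patients. Functional work and claims about predicting liver spread should wait for that confirmation.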